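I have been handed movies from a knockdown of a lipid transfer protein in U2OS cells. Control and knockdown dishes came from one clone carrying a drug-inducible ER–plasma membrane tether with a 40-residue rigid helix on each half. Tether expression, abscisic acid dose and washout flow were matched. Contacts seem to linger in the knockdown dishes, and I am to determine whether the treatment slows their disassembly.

Could those helices explain the difference? They could if one group had longer ones. Extending a rigid spacer produces faster formation, bigger contacts, slower loss and a higher final level, which I might wrongly credit to the knockdown. But both groups come from one clone and carry the same tether. I can compare treated cells with controls directly.

I will apply top-hat filtering and Otsu thresholding to the plasma membrane partner's images, discard intracellular spots that predate the drug, and calculate the fraction of each footprint occupied by contacts. For each cell, I will fit washout with A(t) = P + (A_peak − P)exp(−k_off·t), letting P vary. The half-time is ln2/k_off, and the fraction remaining is (P − A₀)/(A_peak − A₀), with A₀ taken before dosing. I need both because lingering could mean slower decay or a higher endpoint.

After checking that the traces have flattened, I will compare these values across independent transfections. A consistent difference can be attributed to the knockdown, subject to the normal depletion and rescue controls.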